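An agent tested against its own absence inherits the credit for whatever similar substances would do.

Lipid-protein nanodisks, for instance, deliver signals to cultured mouse blood progenitors, but can raise cell numbers with nothing aboard. Nobody knows why, and a buffer comparison attributes the growth to the cargo.

Calcium can likewise appear to regulate a transporter in negatively charged vesicles at low salt. Magnesium works just as well, probably by stabilising the membrane, so the apparent calcium requirement is a general need for divalent ions.

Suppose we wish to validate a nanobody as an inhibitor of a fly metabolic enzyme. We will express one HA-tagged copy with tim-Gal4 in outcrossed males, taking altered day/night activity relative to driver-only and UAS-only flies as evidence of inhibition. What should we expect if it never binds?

Here too the control lacks the whole agent, so generic effects will look targeted. Binding is the counterpart of the cargo or calcium sensing, while protein production is the counterpart of the disk or ion supply. A useless nanobody could pass.

Proteins unrelated to the clock can shift day/night activity when driven by tim-Gal4, even as period and rhythm strength remain normal, and parental controls cannot uncover this. Express an irrelevant nanobody and luciferase with the same driver, matching background, copy number and insertion site. Record about 32 males per genotype together, parents included. Accept the shift as specific only if the candidate differs from both comparison proteins and its parents.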